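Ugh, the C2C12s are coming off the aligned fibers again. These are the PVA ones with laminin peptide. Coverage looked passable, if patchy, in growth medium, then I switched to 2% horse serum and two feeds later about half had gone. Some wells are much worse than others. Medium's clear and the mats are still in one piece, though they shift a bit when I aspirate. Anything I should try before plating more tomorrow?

My best bet is that patchily anchored cells are peeling as they fuse and contract, helped by the mats moving. For tomorrow:

1. Pin the mats with sterile rings and change half the medium by pipette, against the wall.
2. Precoat with laminin, 10 to 20 µg/mL for two hours at 37°C, if your experiment allows. Keep some peptide-only wells, since PVA adsorbs protein poorly.
3. Switch at 80 to 90% confluence, because overgrown layers lift together.

Check today's wells first. Rolled sheets, especially on the loosest mats, suggest peeling, while rounded cells suggest poor adhesion or death. Include a plastic control, and suspect the horse serum if that dies too. If pinned mats still shed, couple more peptide or covalently attach laminin next batch. If your peptide is only blended in, it may be washing out. For PVA/poly(acrylic acid)/glutaraldehyde mats, test 12 hours in 1 M NaOH between HCl curing and the first wash to retain it.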